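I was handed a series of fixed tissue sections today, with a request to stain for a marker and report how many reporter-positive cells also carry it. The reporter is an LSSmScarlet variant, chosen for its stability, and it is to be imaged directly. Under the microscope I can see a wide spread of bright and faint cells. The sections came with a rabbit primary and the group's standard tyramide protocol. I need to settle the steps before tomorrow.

Native LSSmScarlet fluorescence can vanish in hydrogen peroxide, and standard tyramide protocols begin with a peroxide block. My first instinct would be to drop from 3% to 0.3%, but even that can remove the entire signal in 15 minutes on the bench. Stability against acid or guanidinium gives me no reassurance here. So the block goes.

Do I need the enzyme at all? I'll try a far-red anti-rabbit secondary first, which avoids peroxide altogether.

If the marker is too weak, I'll test tyramide unblocked, with one section lacking the peroxidase conjugate to show any endogenous background. The reaction buffer holds a little peroxide too, and I don't know whether the reporter tolerates it, so development stays short. Should blocking prove indispensable, I'll need a validated anti-reporter antibody from something other than rabbit.

I can't predict the exact loss in this tissue. I'll therefore image one field before and after everything, with unchanged settings and a buffer-only companion, and take the after-to-before ratio of background-subtracted intensities. I want those faint cells accounted for before I commit the series.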